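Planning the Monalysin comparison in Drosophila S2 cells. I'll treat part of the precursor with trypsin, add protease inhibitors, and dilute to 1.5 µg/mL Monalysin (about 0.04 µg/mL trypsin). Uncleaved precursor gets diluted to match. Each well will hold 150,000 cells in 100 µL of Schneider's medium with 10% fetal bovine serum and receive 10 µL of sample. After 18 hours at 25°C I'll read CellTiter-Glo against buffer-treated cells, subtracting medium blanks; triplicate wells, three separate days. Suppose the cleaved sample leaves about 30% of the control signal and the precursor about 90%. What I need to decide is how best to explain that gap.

Your readout was developed mainly on mammalian cultures, and it assumes that the reagent lyses the cells, that ATP tracks living cell mass, and that the medium lets luciferase work. S2 cells meet those conditions. They lyse readily, growth at 25°C is no obstacle, and their loose attachment doesn't matter because you add reagent without washing. Any effect of Schneider's medium on light output is shared across the wells.

The obvious difference between your samples, besides cleavage, is the trypsin and inhibitors. Your elevenfold dilution leaves about 0.14 µg/mL Monalysin and only 4 ng/mL trypsin. That is roughly a hundred thousand times less trypsin than is used to detach cells, already inhibited, and entering 10% serum with its own antiproteases. It cannot plausibly remove two thirds of the signal. The inhibitors also go through both dilutions, so toxicity on this scale is unlikely, although you haven't given their concentration. A trypsin-plus-inhibitor sample without Monalysin would cover both cheaply.

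I also considered whether ATP could fall without cells dying, since a pore former can drain it from injured cells. After 18 hours, though, a sustained loss this large most likely reflects dead cells, perhaps with some slowed growth. That affects how literally you read the percentage, but either way the cleaved protein is doing the damage.

I would explain the gap as proteolytic activation: the precursor is largely inactive, and cleavage converts it to the cytotoxic, pore-forming form. Report about 70% loss of ATP signal against about 10% for the precursor at the same dose. That small precursor effect could be assay variation or slight processing in culture. The pore mechanism comes from what is already known about Monalysin, while your experiment shows that its toxicity to S2 cells depends strongly on cleavage.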